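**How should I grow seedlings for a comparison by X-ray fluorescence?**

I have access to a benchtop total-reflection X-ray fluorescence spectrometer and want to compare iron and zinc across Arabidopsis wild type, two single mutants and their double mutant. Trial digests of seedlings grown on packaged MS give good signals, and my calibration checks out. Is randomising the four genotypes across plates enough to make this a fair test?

**Best answer:** You also need to make the medium from individual salts and vary citrate deliberately. Packaged MS can contain this chelator, which is outside the standard formula. It can lower seedling iron and create zinc differences between genotypes. These are real changes in the tissue, so neither calibration nor randomisation removes them.

1. Prepare the macronutrients at these final amounts in mg per litre: NH₄NO₃ 1650, KNO₃ 1900, CaCl₂·2H₂O 440, MgSO₄·7H₂O 370 and KH₂PO₄ 170. Dissolve the calcium salt separately.

2. Add micronutrients from 1000× stocks to give, in mg per litre, H₃BO₃ 6.2, MnSO₄·H₂O 16.9, ZnSO₄·7H₂O 8.6, KI 0.83, Na₂MoO₄·2H₂O 0.25, CuSO₄·5H₂O 0.025 and CoCl₂·6H₂O 0.025.

3. Supply 27.8 mg FeSO₄·7H₂O and 37.3 mg Na₂EDTA·2H₂O per litre from a 100× stock stored in darkness. Confirm that any other additives are free of citrate.

4. Divide each batch in three. Add 0, 0.5 or 1 mL of 100 mM citrate per litre for 0, 50 or 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.

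5. Pour your packaged medium too, and ask its manufacturer about chelators and stabilisers. Your spectrometer cannot identify citrate.

6. Grow all four genotypes on every medium. On day 10, gather at least three replicates of about 200 seedlings each, with ages matched exactly. Sample again later if possible, as differences can emerge with age alone.

7. Work out each mutant-to-wild-type ratio by metal and medium, and test the genotype-by-citrate interaction. Steady ratios suggest citrate is unimportant. If the packaged medium disagrees with your baseline, see whether matching its citrate level reproduces its result.

8. State the medium's source and citrate concentration, and label citrate-dependent differences as conditional. They may be real defects that the baseline alone would miss.

The evidence is narrow, so let step 7 decide for your mutants. Where citrate acts, and whether soil-grown plants behave similarly, remain unknown.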